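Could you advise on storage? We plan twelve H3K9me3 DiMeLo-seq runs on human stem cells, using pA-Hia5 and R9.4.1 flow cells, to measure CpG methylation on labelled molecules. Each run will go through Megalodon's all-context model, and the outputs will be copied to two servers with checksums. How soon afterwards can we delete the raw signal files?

Losing the outputs is the usual fear, and your two verified copies cover that.

Consider instead that you would be keeping just one interpretation of a signal shaped by two neighbouring marks. A model that reports both can still stumble where they coincide, probably because the combination is unfamiliar.

Your labelled molecules are where 6mA and CpG methylation meet, so their CpG calls will be the least trustworthy, in a direction we can't predict. Deleting the signal would make those errors permanent.

Keep it until you have called the marks separately. Megalodon's all-context model loses much of its CpG accuracy on such reads, but Nanopolish and nanoHiMe do not, and both need the raw current. Use either for CpGs, with log-likelihood cutoffs of 1.5 and −1.5, omitting calls in between. Run nanoHiMe for 6mA in windows of about 50 bp. Consider deletion only after the CpG calls agree with bisulfite data both inside and outside the labelled domains.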